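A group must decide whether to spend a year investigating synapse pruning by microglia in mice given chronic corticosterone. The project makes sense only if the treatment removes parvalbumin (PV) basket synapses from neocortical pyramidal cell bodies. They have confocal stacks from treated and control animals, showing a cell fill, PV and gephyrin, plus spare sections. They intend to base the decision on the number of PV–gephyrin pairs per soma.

A hasty pair count could suggest pruning when no synapse has disappeared. Suppose a soma carries N synapses, and a fraction f show gephyrin. Ignoring chance matches, the pair count is N × f, so

pair ratio = (N treated / N control) × (f treated / f control).

Even normally, f is only about two thirds to four fifths, and positive boutons tend to be larger. Because f varies between cells and could change with treatment, it cannot be cancelled or replaced by a constant. Counting all touching boutons gives N plus bystanders, which also fails.

N therefore needs its own measurement. Stain the spare sections for PV, VGAT, GABA-A receptor α1 and gephyrin. With gephyrin hidden, accept PV/VGAT boutons having α1 between them and the filled soma, setting distance limits against shifted channels. Then score gephyrin through every plane. Report appositions, N and f per cell and animal, and base the decision on N.

Other labs' findings are mixed, so first examine some gephyrin-negative contacts by serial electron microscopy.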